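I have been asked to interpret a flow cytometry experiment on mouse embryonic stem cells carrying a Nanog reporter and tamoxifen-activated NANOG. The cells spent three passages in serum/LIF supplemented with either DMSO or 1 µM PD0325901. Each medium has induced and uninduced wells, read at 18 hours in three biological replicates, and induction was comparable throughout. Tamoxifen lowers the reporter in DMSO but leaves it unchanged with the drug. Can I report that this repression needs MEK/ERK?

These data arise because activated NANOG turns down its own locus, and the reporter sums that effect over 18 hours. My reading therefore relies on MEK staying inhibited for the whole interval.

When would I doubt that? I would in 2i, where CHIR99021 brings phosphorylated ERK (pERK) back from about 8 hours after feeding despite 1 µM PD0325901, even in uninduced cells. Repression can then persist and look independent of ERK. Labs differ on that rebound, so anyone using 2i should check it with a pERK time course.

These cultures contain no CHIR, however. PD0325901 by itself in serum/LIF keeps pERK down through 24 hours, which covers this assay. The ordinary comparison is sound, and I need no extra conditions.

I will subtract autofluorescence from each median, calculate 1 − (induced/uninduced) for every pair, and compare DMSO with drug across the replicates. Induction was comparable, so weak activation does not explain the lost response. I will report that repression requires MEK/ERK in this line.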